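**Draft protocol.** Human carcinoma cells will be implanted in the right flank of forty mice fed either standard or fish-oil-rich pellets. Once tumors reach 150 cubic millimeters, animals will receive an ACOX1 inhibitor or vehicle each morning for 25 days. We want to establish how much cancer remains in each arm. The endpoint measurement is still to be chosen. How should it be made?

**Comments.** The customary choices, volume and weight, register everything present. Such readings overstate their target when something else contributes, and an untreated control cannot correct for a contribution that treatment creates. In DNA-binding gels, for instance, a compound can free DNA by preventing precipitation, and the stronger free band is mistaken for weaker binding.

Here, noncancerous contents would be booked as surviving cancer, making the drug look inactive. Though the evidence is slim, ACOX1 inhibition on a fish-oil-rich diet can deplete cancer cells without reducing size, probably because fluid, necrosis and perhaps stroma take their place. I suggest these steps:

1. Prespecify viable cancer burden as primary, with size and weight secondary.
2. Weigh, bisect, drain and reweigh each tumor.
3. Cut complete sections at three or more levels, keeping torn ones, which may come from the best responders.
4. Scan them whole and, blind to group, score pan-keratin-positive cells with intact nuclei, excluding skin and necrosis.
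5. Multiply their fraction of total tissue area by drained weight.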